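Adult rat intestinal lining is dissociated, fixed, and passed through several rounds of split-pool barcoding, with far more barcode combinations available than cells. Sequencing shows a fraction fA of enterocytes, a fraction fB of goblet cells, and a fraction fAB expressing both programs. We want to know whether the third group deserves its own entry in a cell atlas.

Attached neighbors travel through every split together, so abundant barcodes cannot exclude doublets. If a fraction D of barcodes are pairs, random pairing gives fAB ≈ 2 × D × fA × fB. Hence D ≈ fAB / (2 × fA × fB), which overshoots under preferential pairing. Epithelial estimates near 30% are plausible.

Pairs pool their RNA, so average the parents' mean normalized profiles. Report putative doublets if the group matches this average better than either parent (working cutoff, correlation 0.99), exceeds both in UMIs and genes, lacks unique markers, and concentrates DoubletFinder calls at a 20% expected rate.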